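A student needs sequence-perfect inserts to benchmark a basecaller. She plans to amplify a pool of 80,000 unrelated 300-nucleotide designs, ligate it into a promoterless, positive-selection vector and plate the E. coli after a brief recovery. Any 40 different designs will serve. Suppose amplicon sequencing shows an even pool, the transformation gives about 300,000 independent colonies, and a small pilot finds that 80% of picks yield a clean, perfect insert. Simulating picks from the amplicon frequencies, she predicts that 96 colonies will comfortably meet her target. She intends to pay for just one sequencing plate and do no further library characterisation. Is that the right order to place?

At an 80% success rate, 96 picks should give about 77 perfect inserts, with a standard deviation near four. Drawing from 80,000 evenly represented designs gives only about 0.06 expected duplicate pairs. The plan therefore fails only if the colonies differ drastically from the amplicon pool or the pilot is badly misleading.

Inserts can affect their hosts, so selection during cloning deserves consideration. Some sequences will carry accidental promoters, encode harmful peptides or replicate poorly. However, the vector supplies no promoter to drive them, and a brief recovery followed by plating leaves little opportunity for fast growers to multiply at their neighbours' expense. Losing even half the designs would hardly matter when any 40 will serve. Ligation bias would have to concentrate most of 300,000 independent colonies into a few dozen designs, which is implausible for an even pool of equal-length fragments.

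The molecules can also interact during amplification. In late cycles, unrelated strands may anneal through their shared primer ends, producing heteroduplexes that give mixed or rearranged clones. That could escape notice in amplicon counts, but the pilot measured clean, perfect inserts after cloning, so it already includes these losses, along with synthesis errors and empty vectors.

The remaining uncertainty is the pilot's small size. Yet the true success rate would have to fall to about 42% before the expected yield dropped to 40, and even 55% would meet the target about 99 times in 100. A result of eight out of ten would already make a rate as low as 42% unlikely.

One plate is very likely to be enough. She should place the order as planned, with no further library characterisation.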